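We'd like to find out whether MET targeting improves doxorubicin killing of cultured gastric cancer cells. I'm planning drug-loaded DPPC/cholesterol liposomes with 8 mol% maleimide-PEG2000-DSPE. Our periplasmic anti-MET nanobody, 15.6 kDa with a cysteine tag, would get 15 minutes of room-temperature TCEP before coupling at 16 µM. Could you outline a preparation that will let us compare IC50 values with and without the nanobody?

The most useful change is gentler reduction. Your proposed conditions produce a conjugate around 25 kDa, above the expected 18.5 kDa and separate from the roughly 30 kDa dimer. It probably carries extra PEG-lipids on cysteines released from the internal disulfide. Whether it binds MET normally remains to be seen, so it would leave a disappointing IC50 hard to explain.

Use 200 moles of TCEP per mole of nanobody for 5 minutes at room temperature, then desalt immediately. If that timing is awkward, use 15 minutes on ice. Both weaken the heavy band and still allow efficient coupling.

Formulate with 4 mol% maleimide-PEG-DSPE and 4 mol% methoxy-PEG-DSPE. The product looks closer to singly anchored protein, although that is a visual impression from gels. Avoid going down to 1 or 2 mol%, where coupling suffers.

On one batch of empty liposomes, compare the short reduction with your original by SDS-PAGE, including a free nanobody lane. Once the gel confirms good coupling and a smaller heavy share, make the loaded batch that way, remove free protein and drug, and compare at matched doxorubicin doses.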